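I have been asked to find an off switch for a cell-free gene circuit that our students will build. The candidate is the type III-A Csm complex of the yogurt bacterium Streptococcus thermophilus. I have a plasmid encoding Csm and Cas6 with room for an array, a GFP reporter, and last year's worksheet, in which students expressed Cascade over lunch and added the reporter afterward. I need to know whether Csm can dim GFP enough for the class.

My first thought is to reuse the worksheet, but that lunch break could cost me a good switch. Pre-expression strengthens Cascade repression, yet it can erase repression by an active Csm complex, for reasons nobody has established. I will add every plasmid at time zero.

I also need several guides near the start of the GFP transcript, since a working complex may do nothing visible at a late site. I will avoid target flanks that pair with the crRNA tag, and include nontargeting and template-strand controls.

I'll combine 1 nM effector plasmid with 0.5 nM reporter and read immediately, continuing for 16 hours at 29°C. My endpoint measure is (targeting − blank)/(nontargeting − blank), with mix alone as the blank, across three independent experiments. The template-strand value should stay near one.

The timing and position advice rests on little evidence and may not carry over to this species. Once a guide works, I can try both schedules, each against its own nontargeting control. Until then, a bright well won't convince me that the complex is inactive.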